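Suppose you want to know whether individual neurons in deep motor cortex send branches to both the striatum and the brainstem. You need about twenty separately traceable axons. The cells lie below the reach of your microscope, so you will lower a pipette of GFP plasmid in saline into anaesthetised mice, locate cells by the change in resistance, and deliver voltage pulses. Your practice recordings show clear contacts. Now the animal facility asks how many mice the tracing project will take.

Replace that saline with potassium gluconate internal solution before you count mice. Saline finds cells perfectly well, yet may label none, so your contacts predict nothing about axons. Stop advancing at an 8–10% resistance rise, and confirm silent cells by evoking spikes before electroporating. Then expect roughly one labelled neuron per six penetrations. At twelve penetrations per mouse, with 70% of cells usable, twenty axons take about fifteen mice, plus pilots. The evidence on solutions comes from one laboratory, so check your yield in two or three brains first.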